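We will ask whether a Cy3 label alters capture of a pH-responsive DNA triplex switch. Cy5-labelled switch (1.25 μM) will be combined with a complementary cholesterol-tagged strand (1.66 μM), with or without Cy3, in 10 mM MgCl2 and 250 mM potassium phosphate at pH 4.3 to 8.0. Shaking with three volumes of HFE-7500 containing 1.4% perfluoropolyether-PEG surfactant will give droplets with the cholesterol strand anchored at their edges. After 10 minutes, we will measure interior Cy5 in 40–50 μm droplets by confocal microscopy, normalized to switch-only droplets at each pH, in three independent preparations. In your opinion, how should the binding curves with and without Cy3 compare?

Let's sketch the baseline. Acid stabilizes the triplex, keeping Cy5 inside the droplet. As pH rises, the switch opens and is captured at the edge. Switch-only normalization handles pH effects on Cy5, and diffusion across these droplets takes only seconds.

If we got a misleading difference with clean controls, where would it arise? Switch-only droplets contain no Cy3, so they would miss Cy3 sticking to the surfactant. To matter, that would have to change anchoring substantially or bury the binding sequence. But cholesterol already anchors both strands, the PEG coating resists adsorption, and fluorinated oil is a poor solvent for cyanines, so this is unlikely.

Cy3 has a much better partner in the DNA itself. It stacks on bases, and roughly 1 kcal/mol changes an equilibrium about fivefold, enough to show where triplex and capture are closely balanced.

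We should therefore expect interior Cy5 to fall with rising pH in both curves, with Cy3 probably shifting the transition, at a rough guess by a few tenths of a pH unit. Stabilizing the unbound strand would reduce capture, while stabilizing the duplex would increase it, so the direction needs measuring. We can reasonably read a shift as a real dye effect on DNA capture at ten minutes.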